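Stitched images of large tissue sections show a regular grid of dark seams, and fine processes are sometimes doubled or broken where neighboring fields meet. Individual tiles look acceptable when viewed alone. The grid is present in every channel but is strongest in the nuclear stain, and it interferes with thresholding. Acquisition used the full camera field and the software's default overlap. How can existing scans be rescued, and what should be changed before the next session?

Most such scans can be rescued by flat-field correcting the raw tiles and then stitching them again. The dark grid is almost certainly illumination falloff toward the field edges, which is easy to miss in single tiles and often worst in the ultraviolet or violet channel. The doubled processes are a separate registration error, usually from too little overlap or reliance on stage coordinates.

Estimate a shading profile for each channel with BaSiC in Fiji, using many tissue-containing tiles, and apply it. Alternatively, image a uniform dye solution with the same optics, subtract the camera dark image from both tiles and reference, and divide by the normalized reference. Restitch in Grid/Collection Stitching or BigStitcher with computed overlap and linear blending. Register on the most informative channel and apply those positions to the others. If only the fused image survives, background normalization and local thresholding will help, but cannot repair doubled fibers, so exclude the seams from tracing.

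If the grid persists, average the raw tiles and compare their edges. Dark strips confined to previously exposed edges indicate bleaching, which calls for less light. If doubling persists, a consistent offset at every seam suggests camera rotation or incorrect pixel size, whereas mismatch that worsens toward the corners suggests lens distortion. Recalibrate for the former and crop for the latter. Processes that blur or vanish across a seam point to focus differences.

Before the next session, have the illumination aligned and the camera-to-stage calibration checked. Crop to the central 70 to 80% of the field width, set 15 to 20% overlap, and collect flat-field references for every channel and objective. Use a focus map or short z-stacks, and always save unstitched tiles.

Test the settings on a three-by-three scan and run your actual threshold on it. If the mask shows no grid and fibers cross the seams cleanly, go ahead with the full sections.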